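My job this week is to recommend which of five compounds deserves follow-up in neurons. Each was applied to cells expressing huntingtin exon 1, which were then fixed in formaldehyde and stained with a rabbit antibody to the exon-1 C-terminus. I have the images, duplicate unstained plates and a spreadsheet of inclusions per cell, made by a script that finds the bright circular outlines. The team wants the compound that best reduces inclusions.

The ranking is only as good as those counts, and they all depend on one epitope. C-terminal clones tend to label rims, even where another antibody can label the interior. A compound that changed this epitope's availability could look as though it had removed inclusions. Nobody has established how many a single clone misses, so I cannot apply a correction factor.

I will therefore recount on the duplicate plates. After trying a few mouse proline-repeat clones on spare wells, I will pair the best with our rabbit antibody, without retrieval, across treated, vehicle and untransfected wells. The script must accept solid objects as well as outlines. Using profiles across each center, I will mark objects as ringed, filled or unlabeled in each channel and count each once if either antibody finds it. I need both because repeat clones also miss inclusions.

I will rank on that combined count relative to vehicle, leaving out brightness, which does not directly measure protein amount. If outlines vanish while repeat-positive bodies persist, I will report altered labeling. Even a real reduction will need a separate survival assay before I call it protective.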